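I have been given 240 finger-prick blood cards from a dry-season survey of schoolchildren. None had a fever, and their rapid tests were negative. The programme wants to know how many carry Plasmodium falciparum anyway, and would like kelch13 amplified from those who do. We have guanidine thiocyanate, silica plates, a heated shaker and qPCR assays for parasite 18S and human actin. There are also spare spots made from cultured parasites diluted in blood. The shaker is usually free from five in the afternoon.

A hasty result would report infected children as negative, with excellent actin values to back it up. I would get there by loading the shaker at five and returning in the morning. Overnight lysis in this buffer at 65 °C can cut scarce parasite DNA thirtyfold or more, to below detection, while human DNA recovery improves. Nobody knows why, so I cannot assume a short target is safe. I need a morning slot.

First, I will make 3 M guanidine thiocyanate containing 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. I must keep both the alcohol and the thiocyanate salt, because dropping the former or switching to guanidine hydrochloride can erase the parasite signal.

Next, I will shake the spots at 65 °C for one hour for the 18S screen. Spots for the roughly 2 kb kelch13 product get two hours, which helps that amplicon but not 18S. Then I will bind to silica, wash and elute straight away. Any cards I cannot finish that day stay dry.

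Every batch gets a blank and a 50 µL spot at 2,000 parasites/mL. I expect about Ct 29–30 for 18S and 27–28 for actin, but will set reference values from my own eluates. If that positive fails, the batch's negatives do not count, whatever actin says.

Before adopting any change, I will run it beside the short incubation on at least three low-density spots, with duplicate reactions. With efficient amplification, relative recovery is about 2^(reference Ct − new Ct), using the parasite Ct. I will confirm it with kelch13 too, since 18S may not predict a long product.

The evidence comes from one laboratory's cultured parasites, and the hour when loss starts is uncertain. I will therefore check some known positive field cards before starting the survey.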